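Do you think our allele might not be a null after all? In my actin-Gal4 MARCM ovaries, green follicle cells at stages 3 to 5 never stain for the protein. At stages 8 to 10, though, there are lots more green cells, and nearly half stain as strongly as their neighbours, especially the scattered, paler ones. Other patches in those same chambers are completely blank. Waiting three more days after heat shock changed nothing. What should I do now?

It could well still be a null. I suspect the pale, scattered cells aren't mutant. From about stage 6, GFP can leak, probably because actin-Gal4 becomes too strong for Gal80 to repress fully. Your blank early clones fit a null, and protein perdurance should have declined with the longer wait.

Check this in your stocks by staining identically treated siblings lacking hsFLP. Omitting the heat shock is less decisive, since hsFLP can make spontaneous clones. Pale green cells without FLP would confirm that the labelling is independent of recombination.

Meanwhile, score MARCM clones only before stage 6. For later stages, switch to clones marked by loss of ubi-GFP or RFP. Damage can remove both marker and staining, so dissect gently, pipette only after fixing and look for twin spots. I'd only question the allele if those independently marked clones still stained.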